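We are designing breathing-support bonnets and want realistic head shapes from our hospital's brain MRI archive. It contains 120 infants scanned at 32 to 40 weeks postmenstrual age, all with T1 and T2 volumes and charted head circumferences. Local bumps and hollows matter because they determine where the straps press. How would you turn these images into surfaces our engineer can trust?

Check coverage first, since brain protocols often clip the scalp and you might lose half the archive. Remove outlines deformed by swelling or motion as well.

The key decision is to work from T1 alone. Adding T2 in Betsurf can substantially degrade the neonatal scalp throughout your age range. Automatic thresholding also tends to avoid the worst local misses of T1-only Betsurf, which your engineer could mistake for anatomy.

Split the T1 intensities where w0 × w1 × (m0 − m1)² peaks, with w denoting each group's share of voxels and m its mean brightness. Fill the head in three planes and retain a shell one voxel thick.

Validate that shell and T1-only Betsurf against hand outlines of about three infants in each of four age bands, getting two independently redrawn. From two-way nearest-boundary distances, chart the mean, 95th percentile and maximum per infant against age. Prefer the smallest tails among comparable means, since a subvoxel average can conceal a centimetre-sized dent.

Finally, look for bias against the charted circumferences. This advice has had little testing across scanners, so validate before manufacturing.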